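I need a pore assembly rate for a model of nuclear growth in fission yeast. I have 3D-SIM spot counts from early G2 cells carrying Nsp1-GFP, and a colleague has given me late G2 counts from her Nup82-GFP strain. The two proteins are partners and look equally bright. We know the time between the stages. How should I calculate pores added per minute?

Most people would subtract the early count from the late one and divide by time. But tagged nucleoporins can give reproducibly different counts, even when they are equally bright partners, so that rate would mix assembly with a marker offset.

Image both stages with Nsp1-GFP in each of several independent experiments. Calculate (late mean − early mean)/time within each, and name the marker beside the rate. Also report late/early, which transfers better between markers. To use Nup82-GFP as confirmation, measure its own early G2 baseline alongside your strain and compare the fold increases.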